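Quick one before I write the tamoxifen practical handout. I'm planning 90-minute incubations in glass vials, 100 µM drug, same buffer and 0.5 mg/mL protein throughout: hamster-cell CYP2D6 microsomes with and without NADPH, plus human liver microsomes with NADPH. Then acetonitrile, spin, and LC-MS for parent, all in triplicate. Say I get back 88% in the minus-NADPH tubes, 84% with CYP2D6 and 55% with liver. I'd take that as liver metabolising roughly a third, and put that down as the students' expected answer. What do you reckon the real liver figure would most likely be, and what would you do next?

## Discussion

The fall from 88% to 55% represents about 33 µM of tamoxifen. Over 90 minutes at 0.5 mg/mL, that requires an average of roughly 730 pmol per minute per milligram. This is high for tamoxifen, which liver microsomes oxidise fairly slowly. At 100 µM the main enzymes should be near saturation, and their activity is likely to fade during so long an incubation. The small CYP2D6 difference is plausible, although four points could be noise.

The missing parent could have gone elsewhere. Loss to glass or light should be broadly shared between tubes, so it is a weaker explanation for the gap. However, tamoxifen is very lipophilic, poorly soluble at this concentration and strongly associated with membranes. Equal protein does not mean equal lipid, and the two preparations may differ in how much drug stays suspended, how much leaves with the pellet and how strongly the extract suppresses ionisation. Acetonitrile should release most bound drug, but equal recovery cannot be assumed.

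The only minus-NADPH control contains hamster-cell microsomes, so the 88% says little about recovery from liver. If liver without NADPH returned 62%, for example, metabolism would account for only seven percentage points. Triplicates would reproduce that bias without revealing it.

The real liver figure is most likely around a tenth of the starting drug or less. That is a rough kinetic estimate, and an unusually active batch could exceed it, but a third is too doubtful for the handout. The next step is a pilot with the same liver microsomes with and without NADPH, measuring N-desmethyltamoxifen alongside parent to check that any loss is accompanied by product. The expected answer should come from that matched pair.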